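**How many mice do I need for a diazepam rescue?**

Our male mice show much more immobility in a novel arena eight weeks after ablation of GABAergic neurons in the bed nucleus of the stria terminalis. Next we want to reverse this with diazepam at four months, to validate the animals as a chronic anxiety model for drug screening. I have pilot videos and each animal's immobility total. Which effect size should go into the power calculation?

**Best answer:** You cannot choose one until you know what the immobility is. This ablation can cause epilepsy within one to two months, and a novel arena may provoke seizures. Your totals could include both seizures and postictal suppression. Diazepam is also an anticonvulsant, so even a perfect rescue would not validate an anxiety model.

Work through these steps first.

1. Rescore the pilot videos and transfers with group labels hidden. On the modified Racine scale, facial movements are 1, nodding is 2, unilateral forelimb clonus is 3, bilateral clonus with rearing is 4, falling is 5 and death is 6. Check for mice found dead without explanation.
2. Run a pilot with synchronized video and EEG in the arena. Spend your effort here, since neither video alone nor a quiet home cage settles the question. Implant ablated and control mice with frontal and parietal screws referenced over the cerebellum. Acquire at 1 kHz for several days at home, then through transfer and testing.
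3. Match immobile bouts to the traces, using thresholds derived from baseline and controls. Look for spikes. High-amplitude discharges followed by flattening indicate generalized seizures.
4. Report the proportion of mice that seize. Estimate the group difference and its variance with and without ictal and postictal time, letting EEG recovery end each exclusion.

If the difference disappears, you have no demonstrated anxiety effect to power for. If it persists, it gives you a provisional effect to reverse, although chronic epilepsy or undetected seizures could still explain it. Earlier testing or acute reversible inhibition would be a better foundation, with EEG in either case.

Also reconsider waiting four months. You could lose a third or more of the ablated mice by then, so agree on monitoring and humane endpoints with your veterinarian. That estimate rests on sparse evidence and the novelty effect is unquantified, so check both against your own records and recordings.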